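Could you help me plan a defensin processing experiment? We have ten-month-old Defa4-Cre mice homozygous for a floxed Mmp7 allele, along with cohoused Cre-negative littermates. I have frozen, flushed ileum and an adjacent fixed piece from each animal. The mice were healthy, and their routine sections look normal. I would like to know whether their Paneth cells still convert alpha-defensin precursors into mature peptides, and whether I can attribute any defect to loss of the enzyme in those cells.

You can use a standard conditional knockout comparison. Age becomes a serious concern with this driver when it deletes a gene needed to specify several lineages. With Atoh1, older mice can lose small intestinal goblet and enteroendocrine cells as well as Paneth cells, while the colon is spared. Your gene is Mmp7, which encodes a processing enzyme concentrated in Paneth cells in healthy ileum. No lineage needs it for specification, so even deletion throughout a crypt would not cause that loss. Go ahead with the mice you have.

1. Confirm the genotypes, balance the groups by sex and cage, and code the samples so that scoring is blind.
2. Stain the fixed pieces for MMP7 and lysozyme. Successful deletion should leave lysozyme-positive Paneth cells that lack MMP7. Record the fraction that still express it, since those cells can supply mature peptide.
3. Count Paneth cells in well-oriented crypts, so that you can relate peptide abundance to cell number.
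4. Prepare acid extracts from equal weights of frozen ileum taken from the same position. Your flushed tissue is suitable because it limits the contribution of luminal proteases, which can also cleave the precursors.
5. Separate the extracts by acid-urea gel electrophoresis, with both genotypes on each gel. Immunoblot with an antibody that recognizes both forms, and include a mature peptide standard.
6. Within the linear range of detection, calculate mature signal divided by the sum of mature and precursor signals. Use this as a relative processing index.
7. Compare genotypes with one value per mouse, accounting for cage, and report the difference with its confidence interval.

If Paneth cells remain, MMP7 is gone and the index falls, you can conclude that normal processing depends on Paneth cell MMP7. You do not need a younger cohort to draw that conclusion.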